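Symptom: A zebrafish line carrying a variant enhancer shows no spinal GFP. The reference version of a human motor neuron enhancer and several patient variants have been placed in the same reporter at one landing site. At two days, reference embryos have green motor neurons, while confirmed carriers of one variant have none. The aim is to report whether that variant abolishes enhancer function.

Possible causes: The variant may silence the enhancer. Alternatively, this line's motor neurons may be absent or may have taken on another identity. Genotyping and a matched integration site leave both explanations open.

Test: Co-stain about ten carriers for GFP and the endogenous marker Islet1/2 in separate channels, alongside stage-matched reference embryos. Image through the ventral spinal cord and score both signals per embryo. Position matters because dorsal sensory neurons also express Islet proteins.

Interpretation: GFP in Islet-positive motor neurons shows activity. Normal ventral Islet staining without GFP supports no detectable activity at two days. If ventral Islet and GFP are both missing, report the variant as inconclusive, and do not list it as a loss of enhancer function.

Next steps: Stained dorsal neurons suggest that the antibody worked, whereas a wholly unstained embryo means the stain needs repeating. Pursue a ventral absence with a second motor neuron marker and a line from another founder. That absence alone does not show that neurons died or that the variant harmed them. Include embryo counts with every verdict.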